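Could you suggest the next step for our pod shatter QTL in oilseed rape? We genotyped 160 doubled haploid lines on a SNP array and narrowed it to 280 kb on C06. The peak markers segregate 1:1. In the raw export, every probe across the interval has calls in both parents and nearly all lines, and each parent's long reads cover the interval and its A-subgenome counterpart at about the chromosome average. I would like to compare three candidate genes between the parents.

Go ahead with an ordinary allele comparison. In an allopolyploid, a cleanly segregating SNP can sit in a segment that one parent lacks, apparently because its probe reads the homoeologue. That would leave neighbouring probes failing together and read depth near zero in that parent. Your raw calls are complete and both copies have normal depth, so presence is already established. Design C-specific primers for the three genes, sequence their coding regions and promoters in both parents, and rank the differences by likely effect. Then test the best candidate functionally.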